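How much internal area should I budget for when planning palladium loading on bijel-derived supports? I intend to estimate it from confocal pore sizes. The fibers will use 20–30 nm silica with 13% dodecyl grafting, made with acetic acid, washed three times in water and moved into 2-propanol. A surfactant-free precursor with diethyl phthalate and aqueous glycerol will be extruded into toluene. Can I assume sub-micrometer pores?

Best answer: Not with that preparation. Your particles will leave the washes near pH 3 and give pores up to roughly 10 µm. Interfacial area scales inversely with pore size, so your estimate could be about tenfold too high.

Bring the aqueous dispersion to pH 8 with 0.1 M NaOH before the 2-propanol exchange to get sub-micrometer pores. Increased negative charge is the leading explanation, ahead of sodium ions, acid neutralization or aggregates breaking apart. Base your palladium loading on center-to-edge measurements of the adjusted fibers, allowing for their remaining water cavities.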